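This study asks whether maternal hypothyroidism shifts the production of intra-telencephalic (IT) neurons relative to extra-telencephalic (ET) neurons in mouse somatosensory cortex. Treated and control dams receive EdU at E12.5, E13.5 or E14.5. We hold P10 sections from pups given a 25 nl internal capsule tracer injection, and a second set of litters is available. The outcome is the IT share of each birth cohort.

We will define IT neurons by saturating the corpus callosum with tracer at P5, before their transient callosal axons are pruned. Each of two sites will receive about 460 nl of 0.5% fluorescent cholera toxin B, and the opposite hemisphere will be scored at P10. For each layer and birth date, the IT share will be callosally labeled EdU-positive excitatory neurons divided by all EdU-positive excitatory neurons.

The existing sections cannot supply this outcome. Small capsule injections chiefly reach E13.5-born cells and leave the non-callosal E12.5 cohort blank. Counting blanks as IT could place IT production ahead of ET production, and a treatment effect on that early cohort would masquerade as an IT effect.

Controls must show labeling in most upper-layer neurons and roughly a third of layer 5B and 6 neurons. A subset of both groups will receive a second color subcortically, with double-negative cells reported separately and stained for TLE4. Because treatment could alter axon growth or pruning, we will pilot filling and tracer overlap in treated pups first.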